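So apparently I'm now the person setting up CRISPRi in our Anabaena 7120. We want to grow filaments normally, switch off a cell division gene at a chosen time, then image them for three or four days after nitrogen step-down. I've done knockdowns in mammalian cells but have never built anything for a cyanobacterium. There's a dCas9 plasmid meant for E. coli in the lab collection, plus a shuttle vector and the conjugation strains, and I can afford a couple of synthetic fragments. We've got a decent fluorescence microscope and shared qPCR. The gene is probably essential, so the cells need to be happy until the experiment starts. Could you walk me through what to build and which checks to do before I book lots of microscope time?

I'd put tightly controlled dCas9 and one guide on your shuttle vector. Leakiness is the main risk, because it selects for broken systems before you start.

1. Reuse the dCas9 coding sequence after confirming both inactivating mutations by sequencing. Spend your synthesis budget on the TetR control module and guide cassette, copying the anhydrotetracycline (aTc) system published for 7120 by Higo and colleagues. Check that your version works without combined nitrogen.
2. Make three guides that pair with the nontemplate strand early in the gene, beside NGG PAMs, plus a nontargeting control. Check for downstream operon genes, which will also be silenced.
3. Conjugate using a methylating helper such as pRL623 to protect against Anabaena's restriction enzymes. Select on nitrate-containing BG-11, typically with 25 µg/mL neomycin if that suits your vector. Verify and freeze three clones per guide.
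4. Check that uninduced clones match the control in growth and cell size. If they're enlarged, or only targeting guides fail to give colonies, weaken dCas9 translation or add a theophylline riboswitch.
5. Try roughly 0, 20, 200 and 1,000 ng/mL aTc. Measure transcript at 24 and 48 hours against rnpB, with no-RT controls, aiming for at least 80% knockdown. Enlarged cells with fewer septa from two separate guides are your best evidence.
6. Run a full four-day flask pilot, washing three times into nitrate-free BG-11 and adding inducer back. Light degrades aTc, so replenish daily and check that repression lasts. If it fades, use red illumination or switch to riboswitch control.
7. Try one overnight movie on nitrate-free agarose with growth lighting, taking frames every 30 to 60 minutes with minimal excitation. Controls should keep dividing and form heterocysts in about 24 hours.

Compare induction a day before, at and after step-down. Existing protein takes time to disappear, and blocking division early can itself prevent heterocyst formation. Book the long sessions once the pilot shows sustained knockdown with healthy controls.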